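A method proven on one form of its target may be blind to others.

In the microbes called diplonemids, dense editing changes parts of mitochondrial RNAs until alignment programs cannot match them to their genes. A finer search may still fail, whereas one that allows for the editing substitutions can recover the match.

Likewise, reference primers for the parC gene of Mycoplasma bovirhinis miss a divergent second version, along with any mutations linked to low antibiotic susceptibility there. That version needs its own primers. In both cases, progress comes from changing what is recognised.

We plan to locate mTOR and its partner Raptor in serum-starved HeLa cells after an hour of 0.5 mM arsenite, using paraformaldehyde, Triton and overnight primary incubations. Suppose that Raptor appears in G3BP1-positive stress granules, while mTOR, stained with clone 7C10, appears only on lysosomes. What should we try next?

The lysosomal signal, like the aligned sequence or the amplified gene, proves only that one form is detectable. Granule mTOR corresponds to the overlooked variant, although the reason here, possibly a concealed epitope, is unproven. Longer exposures are unlikely to help, and accepting the images would wrongly imply that Raptor enters granules without mTOR.

Change the antibody for that compartment. After arsenite, Cell Signaling 7C10 reveals lysosomal mTOR and Santa Cruz sc-1549-R reveals granule mTOR. Both are rabbit, so use parallel coverslips, pairing 7C10 with LAMP1 and sc-1549-R with G3BP1, for stressed and untreated cells alike. Look for granule mTOR outside the perinuclear lysosome cluster, and verify it by mTOR knockdown to exclude cross-reaction.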